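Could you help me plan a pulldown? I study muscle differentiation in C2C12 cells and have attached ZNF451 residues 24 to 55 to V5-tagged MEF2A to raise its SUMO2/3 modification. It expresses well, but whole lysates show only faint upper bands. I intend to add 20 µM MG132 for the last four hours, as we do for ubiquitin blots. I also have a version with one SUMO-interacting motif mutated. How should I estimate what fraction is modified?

The most useful change is to harvest without MG132. Proteasome inhibition makes SUMO2/3 accumulate on many other proteins, and your module needs free SUMO both to transfer and to occupy the back of the E2. A shortage is the likely, though unproven, reason the drug can make bands like yours fainter.

Start by mutating the remaining SUMO-interacting motif in your control. A single mutant may look dead in a tube yet still modify its target and affect transcription in cells.

Next, express the intact fusion, that double mutant, unfused MEF2A and a noncleavable linear MEF2A-SUMO2 standard, all with V5, for 24 to 48 hours. Expose a duplicate fusion well to the SUMO E1 inhibitor ML792 at 5 µM for four hours. Authentic conjugates should be lost there.

Extract the cells in cold Tris-buffered saline containing 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. Immunoprecipitate with anti-V5, since your lysate blots may be hiding modification, and probe for V5 and SUMO2/3.

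For each lane, R is the SUMO2/3 signal over the V5 signal. Your modified fraction is roughly R(sample)/R(standard), and it will read high if molecules carry several SUMOs.

Finally, test degradation in its own experiment. This advice rests on little evidence, other labs have had mixed outcomes, and a substrate that is degraded after SUMO attachment could still accumulate. Set up vehicle, your MG132 dose, cycloheximide at 30 µg/mL started 30 minutes earlier, and both drugs. Record R, total fusion, ubiquitin conjugates and free SUMO2/3, keeping small proteins on the gel. Parallel drops in R and free SUMO with unchanged fusion point toward depletion. Use a hot SDS lysate to rule out insolubility, and adopt MG132 only if it clearly helps.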